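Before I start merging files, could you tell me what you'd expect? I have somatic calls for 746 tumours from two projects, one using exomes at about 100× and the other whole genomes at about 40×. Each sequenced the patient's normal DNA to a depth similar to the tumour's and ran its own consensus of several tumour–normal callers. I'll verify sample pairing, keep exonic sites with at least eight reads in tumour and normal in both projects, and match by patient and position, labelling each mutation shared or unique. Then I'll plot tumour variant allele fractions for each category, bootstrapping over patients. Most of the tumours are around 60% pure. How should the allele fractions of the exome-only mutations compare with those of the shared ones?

The exome-only mutations should have clearly lower allele fractions than the shared ones. I'd guess that many will fall around 0.05 to 0.15, with the shared ones centred nearer 0.25 to 0.3.

At 60% purity, a clonal heterozygous mutation in a diploid region sits at about 0.3. That gives roughly 30 variant reads in the exome and 12 in the genome, so both projects should usually call it. A subclonal mutation at 0.05 gives about five reads and two, respectively, which may be enough for the exome but will usually fail in the genome. The extra depth therefore mostly adds mutations at the low end.

Could inherited variants mislabelled as somatic pull the exome-only group upwards? They would sit near 0.5, but the exome project would have to miss them in its own matched normal. Even at your eight-read minimum, the chance of seeing no variant reads at a heterozygous site is only about 1 in 256, and at a typical depth near 100× it is negligible. Few sites will be near that minimum, and germline filters remove more, so any survivors should form a small high tail without reversing the comparison.

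Use the exome allele fractions for both categories so that they are measured alike. You should see overlapping distributions with a distinct downward shift in the exome-only calls, and I'd expect it to hold up comfortably when you bootstrap over patients.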